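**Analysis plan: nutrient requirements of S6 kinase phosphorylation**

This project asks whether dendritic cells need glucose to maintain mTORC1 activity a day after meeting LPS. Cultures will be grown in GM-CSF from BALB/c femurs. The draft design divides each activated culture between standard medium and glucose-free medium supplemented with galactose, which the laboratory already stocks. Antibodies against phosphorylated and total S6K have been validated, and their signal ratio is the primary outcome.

The only glucose-free arm contains galactose, in which these cells respire well enough to leave AMPK inactive and mTORC1 running. It could therefore hide a real glucose requirement.

Our primary contrast will instead be 10 mM against 1 mM glucose, with no replacement sugar. After 8 hours of LPS in normal medium, washed cells will spend 20 hours in test media containing dialysed serum. We will infer dependence if pS6K drops towards a 20 nM rapamycin control while the AMPK marker pACC rises and viability holds.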